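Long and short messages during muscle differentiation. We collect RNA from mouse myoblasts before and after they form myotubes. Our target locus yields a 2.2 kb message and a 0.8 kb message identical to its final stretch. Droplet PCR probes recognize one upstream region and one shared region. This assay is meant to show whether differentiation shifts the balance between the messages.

1. Prime bulk reverse transcription with one gene-specific oligo just downstream of the shared amplicon, using SuperScript IV. Continuous copies keep both regions together, while hexamers separate them.
2. Partition below 20% occupancy, so double positives mostly represent long messages and shared-only droplets represent short ones.
3. Check a standard of known RNA integrity. Copying in tubes or in droplets can create apparent fragments, with unexplained differences among labs.
4. Reconsider the workflow for two-region tests of synthetic RNA near 9 kb, where one-step with Poisson-corrected linkage can nearly equal electrophoresis.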